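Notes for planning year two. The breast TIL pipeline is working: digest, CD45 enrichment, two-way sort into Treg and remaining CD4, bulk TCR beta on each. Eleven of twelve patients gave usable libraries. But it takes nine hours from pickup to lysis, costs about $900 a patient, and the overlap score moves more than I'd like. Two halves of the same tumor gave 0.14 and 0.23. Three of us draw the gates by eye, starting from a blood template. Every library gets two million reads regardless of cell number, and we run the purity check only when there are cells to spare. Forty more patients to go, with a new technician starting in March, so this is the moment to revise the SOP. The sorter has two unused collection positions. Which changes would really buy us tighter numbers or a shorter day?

The biggest gain is probably in the gates. "Remaining CD4" collects the CD25+ CD127+ cells, which are mostly conventional in blood but can be Treg-like in breast tumors and share clones with Tregs, inflating our score. I'd sort CD25+ CD127lo Tregs and clearly CD25-negative Tconv at any CD127 level, using one spare position for CD25+ CD127+ cells and the other for boundary cells to bank as lysate. I'd sequence the double positives, report all three pairwise overlaps, and check their FOXP3 and CCR8 against the other two populations in the first few tumors. Gates get written rules tied to a tumor FMO, and we three should regate old files blind to measure our disagreement.

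Next is sampling, since 0.14 versus 0.23 could be just cell numbers or geography. I'd mince and pool the tumor before splitting, record sorted counts, and compare Morisita-Horn at matched input. Duplicate cell aliquots from three tumors will give us the noise floor. Purity gets checked every time, on a few hundred events, since slight carryover can make a dominant clone look shared.

Two million reads is probably excessive for small samples. I'll subsample existing data to find the plateau, expecting roughly 20 to 50 reads per cell, and add UMIs if we lack them. Any savings go toward the third library.

For a shorter day, freezing digests and sorting in batches helps most, provided three fresh versus frozen pairs agree. Otherwise, I'd try skipping CD45 enrichment on lymphocyte-rich tumors, if sort time allows.

I'll lock the SOP before March, and analyze the first eleven as a separate batch, since new gates change the score.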